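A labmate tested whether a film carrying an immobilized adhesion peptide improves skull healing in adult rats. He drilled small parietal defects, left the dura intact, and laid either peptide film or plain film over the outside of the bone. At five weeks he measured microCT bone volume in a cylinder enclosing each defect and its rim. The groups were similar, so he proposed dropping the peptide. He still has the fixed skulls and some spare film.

Before dropping it, he should measure new bone where the film could act. A tethered peptide touches the outer tissues and perhaps the edge, while much of the repair may proceed underneath. In small mouse parietal defects, around 60% of new bone is dural. Rat shares may differ, so he must measure them in his controls.

The overall fractional change is the sum of each site's share multiplied by its fractional change. If exposed sites supply 40% and improve by half, new bone rises by 20%. If old bone is 70% of the measured volume, the scan changes by just 6%. Shrinking the cylinder to the hole would discard the surface bone he most needs.

1. Map which tissues the peptide contacts, using labeled film placed identically in injured rats.
2. Before viewing sections, designate new bone area at those sites as primary, with the unexposed site as an internal comparison.
3. Use the five-week skulls, checking that the defects have not already closed. Preserve both surfaces, decalcify, cut sagittally through the center, and stain with hematoxylin and eosin.
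4. Include a fixed 0.5 mm of flanking bone, extending it for all animals if pilot sections show growth farther out.
5. Distinguish new from old bone by cement line, staining and collagen alignment, since density separates them poorly.
6. Trace new bone above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Average each area per rat. Keeping these three apart matters most.
7. Compare films within each site, leaving total new bone and microCT secondary.

Any gain should follow the contact map. Unchanged dural bone cannot show whether dural cells would respond if exposed. Evidence for histology's advantage is limited, and more animals or microCT divided by site might also work. He can check the latter against his tracings.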